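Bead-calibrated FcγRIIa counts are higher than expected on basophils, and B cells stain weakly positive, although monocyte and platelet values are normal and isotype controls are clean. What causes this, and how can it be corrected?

The likeliest cause is antibody cross-reactivity with FcγRIIb, which is abundant on basophils and B cells, lower on most monocytes and absent from platelets. Isotype controls cannot reveal this.

Check the clone first. Pan-CD32 antibodies such as AT10 or FLI8.26 recognise both receptors, so switch to IV.3. Even IV.3 can bind FcγRIIb at the saturating concentrations counting requires, and diluting it undercounts FcγRIIa.

Preblock every FcγRIIa tube with unlabelled, aglycosylated FcγRIIb-selective 2B6, starting at 10 µg/mL for 15 minutes on ice, then add IV.3 without washing. Cross-reactivity varies between labs, so compare blocked and unblocked cells. Lower basophil and B cell signals with unchanged monocyte and platelet values confirm the cause. If B cells stay positive, increase the 2B6. If blocking does nothing, use CD41 to check for adherent platelets.

Remeasure with beads afterwards, rather than subtracting the B cell signal, because FcγRIIb levels differ between cell types. Basophils should retain some real FcγRIIa staining.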